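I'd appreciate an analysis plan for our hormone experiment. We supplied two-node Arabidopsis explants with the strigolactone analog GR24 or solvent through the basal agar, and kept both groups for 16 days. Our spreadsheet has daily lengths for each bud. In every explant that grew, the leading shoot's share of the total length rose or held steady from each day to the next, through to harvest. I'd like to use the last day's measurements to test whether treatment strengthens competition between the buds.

Your day-16 measurements are suitable. The endpoint would understate competition if leading shoots had finished growing and their inhibited partners had then made up the distance. That would make the leader's share climb and later drop. Since the share never drops in your explants, there is no catch-up to allow for.

Start by marking explants in which either bud exceeded about 2.5 mm per day, checking that this cutoff picks out rapid growth in your records. Give the percentage meeting it in each group, because a treatment could change whether buds activate at all.

For those explants, take the final length of the longer shoot over the two final lengths added together. This is the relative growth index, which spans 0.5 for a tie to 1 for total dominance. Compare GR24 with solvent using one value per explant, and report the difference with a confidence interval. A higher index with GR24 would support stronger competition.

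Finally, list the longest shoot's time to activation and fastest growth rate as separate outcomes. You can do all of this with the data you already have.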